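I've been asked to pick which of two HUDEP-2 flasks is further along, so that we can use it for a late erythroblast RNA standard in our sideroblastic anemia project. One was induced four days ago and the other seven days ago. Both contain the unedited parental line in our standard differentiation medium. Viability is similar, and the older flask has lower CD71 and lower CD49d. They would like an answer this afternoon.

These profiles arise because erythroblasts reduce surface transferrin receptor and alpha-4 integrin as they finish differentiating. I would doubt that reading in heme-deficient or iron-loaded cells, where both markers can sink together even though maturation lags. There I would need cytospins and a rescue before naming a direction.

But these flasks hold parental cells in ordinary medium, with nothing disturbing heme synthesis or iron handling. The normal calibration applies. I'll gate live single cells as usual, report the day 7 flask as more mature, and harvest it for the standard.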